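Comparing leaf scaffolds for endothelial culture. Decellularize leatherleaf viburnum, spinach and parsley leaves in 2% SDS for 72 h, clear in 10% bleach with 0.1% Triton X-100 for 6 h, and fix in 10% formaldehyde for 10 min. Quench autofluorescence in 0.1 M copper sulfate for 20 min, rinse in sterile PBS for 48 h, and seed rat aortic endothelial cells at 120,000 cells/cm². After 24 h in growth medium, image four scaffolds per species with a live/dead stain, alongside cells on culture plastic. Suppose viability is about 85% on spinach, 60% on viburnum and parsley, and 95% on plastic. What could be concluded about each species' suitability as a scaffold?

Let's follow what the leaves carry into culture. A 48-hour rinse with changes should remove most free SDS and formaldehyde, but copper behaves differently. It binds cell-wall pectin and oxidized groups left by bleach, and PBS precipitates it as copper phosphate inside the tissue. Amino acids and serum proteins in growth medium can then mobilize it directly beneath our cells.

Would there be enough? Roughly, a square centimetre of leaf holding 10 to 20 µL of 0.1 M solution takes up 1 to 2 µmol. Releasing a tenth into 1 mL gives 100 to 200 µM, around where endothelial injury can begin, with more at the surface. Retention will vary with leaf thickness and wall chemistry, so identical processing doesn't give identical doses, and our plastic control receives none. Copper could plausibly account for the whole 25-point gap.

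We can conclude that spinach supports better 24-hour viability after this particular preparation, but we can't rank the species themselves or call viburnum and parsley unsuitable. We should repeat without the copper quench, using unseeded scaffolds to assess autofluorescence. We can also measure copper in scaffold-conditioned medium and apply that medium to cells on plastic. If toxicity tracks copper and the gap closes without quenching, the ranking came from processing.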